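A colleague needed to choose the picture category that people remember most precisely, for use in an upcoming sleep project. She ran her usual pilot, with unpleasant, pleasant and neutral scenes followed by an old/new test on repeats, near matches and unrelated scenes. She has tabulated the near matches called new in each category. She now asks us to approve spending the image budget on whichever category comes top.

The purchase should wait. Her tally credits people who spotted a difference along with people who never thought of the studied scene, so a forgettable category could win. Her existing responses cannot separate the two.

She should repeat the pilot with "old," "similar" and "new" choices, defined identically for everyone. Within each participant and category, she should subtract the proportion of unrelated scenes called similar from the proportion of near matches called similar, then choose on that score. The order of emotional and neutral categories may reverse, and her purchase with it.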